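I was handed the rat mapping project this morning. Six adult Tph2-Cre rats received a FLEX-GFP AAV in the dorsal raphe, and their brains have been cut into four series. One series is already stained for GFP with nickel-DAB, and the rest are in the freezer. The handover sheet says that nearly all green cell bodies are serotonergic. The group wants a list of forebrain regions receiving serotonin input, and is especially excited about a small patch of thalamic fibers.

If I simply traced the DAB, I could credit serotonin neurons with someone else's axons. FLEX vectors can express without Cre, and a few stray neurons projecting to one place could explain that whole patch. Neither cell counts nor Cre-negative rats can identify those particular fibers.

So the DAB only gives me candidates, wherever axons are winding and beaded. I will stain a spare series for GFP, serotonin transporter (SERT) and serotonin, then collect confocal stacks in every candidate field at 63×/1.4 and one Airy unit. A fiber passes when either marker follows it through successive planes, since a single overlap could be a crossing. Only confirmed fields go on my list.

For each region and rat, I will divide colabeled GFP length by total GFP length. Real serotonin axons can stain faintly, so I will record GFP-only fibers as unconfirmed and check staining in neighboring axons at that depth.

In mice I would allow for roughly 1–10% stray axons, mostly on lox-stop-lox evidence. For these rats, I need my own measurement.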